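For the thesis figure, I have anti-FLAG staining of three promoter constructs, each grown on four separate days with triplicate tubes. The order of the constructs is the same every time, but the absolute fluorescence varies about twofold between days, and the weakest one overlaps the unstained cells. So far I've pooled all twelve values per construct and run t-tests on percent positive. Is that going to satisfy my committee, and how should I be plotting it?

Probably not. The triplicates are technical replicates, so your n is four, and pooling twelve values overstates your replication. Percent positive also misleads when a population overlaps the negative, because it depends heavily on the gate. Your existing data should be fine once reanalysed:

- Take the median fluorescence of the whole bacterial gate for each tube, log-transform it, and average the triplicates to give one value per construct per day.
- Run an ANOVA with construct and day as factors, without an interaction, followed by Tukey's comparisons. In Prism, use repeated-measures one-way ANOVA matched by day. This removes the shared daily shift.
- Report fold differences with 95% confidence intervals by back-transforming the log differences.

Plot the four daily values per construct on a log axis, coloured by day and joined by thin lines, with a bar at each geometric mean. Roughly parallel lines will show how reproducible your ranking is. Add representative histograms from one day, including the negative control, and state in the legend that n is four independent cultures.

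To claim that the weakest construct expresses at all, compare it with FLAG-negative cells stained with the same antibody, since unstained cells miss nonspecific binding. If you lack that control, run the pair on three or four more days, or describe the signal as close to background.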